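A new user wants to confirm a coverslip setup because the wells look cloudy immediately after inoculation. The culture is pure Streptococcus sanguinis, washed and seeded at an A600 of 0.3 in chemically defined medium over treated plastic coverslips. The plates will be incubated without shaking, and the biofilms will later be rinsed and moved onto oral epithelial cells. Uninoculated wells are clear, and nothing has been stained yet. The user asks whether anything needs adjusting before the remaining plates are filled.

No adjustment is needed. A suspension at this density is normally visibly cloudy.

Heavy seeding is a concern when Porphyromonas gingivalis is grown alone on bare plastic for several days. Limited observations suggest that it then attaches poorly, which is why it is started at 0.01. These wells contain S. sanguinis in defined medium, which forms biofilms from 0.3. Sharing a type of coverslip is no reason to borrow another organism's inoculum.

Fill the remaining plates in the usual way.

1. Resuspend the washed cells in fresh defined medium, mix until the suspension is even, and measure the A600. Dilute a sample for reading if it exceeds the instrument's linear range.
2. Multiply the final volume by 0.3 and divide by the stock A600 to find the stock volume. To make 24 mL from a stock at 1.2, combine 6 mL of stock with 18 mL of medium.
3. Cover each coverslip, treated side up, with the same volume. Make sure none is floating, and include a coverslip in medium alone.
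4. Incubate using the laboratory's normal atmosphere, duration and feeding schedule for this strain.
5. Remove the liquid from the side of the well and give each coverslip one gentle PBS rinse.
6. Stain a spare coverslip and the medium-only control with crystal violet, then subtract the control reading. Clear staining above background confirms that biomass has stayed attached.
7. Transfer the unstained biofilms to the epithelial cultures without letting them dry.

Judge the batch by what remains after rinsing, since the cloudiness of the liquid does not measure attachment. Record the starting density and the corrected stain reading so that later batches have a reference. Recheck attachment whenever the strain, medium, surface or incubation time changes. For the present setup, keep the inoculum at 0.3.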